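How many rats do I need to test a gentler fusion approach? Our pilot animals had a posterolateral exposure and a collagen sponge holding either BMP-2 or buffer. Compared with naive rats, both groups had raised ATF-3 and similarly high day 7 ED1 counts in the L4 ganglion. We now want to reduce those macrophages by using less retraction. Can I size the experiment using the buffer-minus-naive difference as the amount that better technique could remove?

That difference may overstate what gentler handling can remove, leaving you underpowered. A buffer-soaked collagen sponge can draw macrophages into ganglia and nerves it probably never touches. Your ATF-3 does not settle the cause, because surgery alone can raise it just as much while recruiting fewer macrophages.

First repeat the pilot with an added group given the identical exposure and no sponge. Buffer sponge minus surgery alone estimates the implant's share. Surgery alone minus naive estimates the operation's share, so base your sample size on a realistic fraction of that.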